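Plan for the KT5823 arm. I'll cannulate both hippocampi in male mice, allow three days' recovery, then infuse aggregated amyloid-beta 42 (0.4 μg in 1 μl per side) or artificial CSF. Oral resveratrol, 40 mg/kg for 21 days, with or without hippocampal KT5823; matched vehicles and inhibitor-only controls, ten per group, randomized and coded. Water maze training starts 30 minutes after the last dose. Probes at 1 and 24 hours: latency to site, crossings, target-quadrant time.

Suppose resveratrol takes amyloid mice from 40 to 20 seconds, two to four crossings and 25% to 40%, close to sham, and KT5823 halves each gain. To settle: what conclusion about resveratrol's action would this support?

I picture the mouse being handled, dosed and infused, then entering the water half an hour later. Matched vehicles share that stress, but could the drugs simply change its swimming speed? Doubling speed could halve latency and double crossings, yet a faster mouse searching blindly would still spend about 25% of its time in the target quadrant. Reaching 40% indicates spatial preference, so speed is an unlikely explanation, and the tracks will let me check.

The mouse also learns with the last doses still acting. I therefore can't separate three weeks of protection from acute help with learning, even at 24 hours, although either would be a real benefit.

Might KT5823 impair memory by itself, subtracting from any good performance? It would need to cost about seven percentage points of quadrant time, which the inhibitor-only mice have room to show.

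If those controls perform like shams, I'd conclude that resveratrol largely offsets the amyloid-induced spatial memory deficit, and that hippocampal protein kinase G signalling, KT5823's intended target, probably contributes. I wouldn't infer direct kinase activation or that exactly half the benefit uses this pathway, since incomplete inhibition could also leave the remainder.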